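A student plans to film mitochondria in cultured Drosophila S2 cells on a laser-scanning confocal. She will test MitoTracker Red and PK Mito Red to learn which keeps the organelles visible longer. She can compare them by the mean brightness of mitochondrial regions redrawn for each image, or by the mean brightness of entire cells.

**1. Which measurement should she choose, and why?**

She should choose mitochondrial regions, keeping the entire-cell curve alongside. In U-2 OS cells under continuous structured illumination, both dyes at 0.5 μM appear in the endoplasmic reticulum (ER), MitoTracker Red sooner. Counting that light can produce a false winner.

**2. How can she check whether this affects her fly cells and microscope?**

She should record a pilot and try automatic thresholds, making sure they keep dim mitochondria and omit bright ER. She then plots unscaled cell, mitochondrial and non-mitochondrial intensity, and compares an unscanned field with her starting image. Outside signal that rises only after scanning is light-driven, whereas a rise in both fields suggests time or loading.

**3. What should she report, and what decides the choice?**

She reports frames to 20% loss and final retention. She separately scores off-target signal, using line profiles against an ER marker, and swelling, as frames to 125% of initial width at half maximum. If the intensity curves diverge, she takes the dye that lasts longer within mitochondria.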